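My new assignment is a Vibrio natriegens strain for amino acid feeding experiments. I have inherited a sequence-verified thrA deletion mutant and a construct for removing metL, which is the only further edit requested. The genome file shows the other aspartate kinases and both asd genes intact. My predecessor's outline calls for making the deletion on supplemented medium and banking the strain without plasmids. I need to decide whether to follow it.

Deleting aspartate kinases in this species makes me check the supply of diaminopimelate (DAP). If an edit removed the last activity feeding that pathway, I could not count on added DAP to save the cells, possibly because they import it poorly. I would need a complementing gene in place beforehand.

Here the other kinases remain, as does Asd, so the cells will keep making DAP for their walls. What disappears with ThrA and MetL is their second activity, homoserine dehydrogenase, which leads to threonine and methionine. Those requirements can be met by feeding in V. natriegens. I have no reason to build a helper.

I will follow the outline and delete metL with threonine and methionine at 0.2 g/L each in the recovery medium and plates, along with the usual salt. I will confirm both loci by PCR outside the homology arms and by sequencing, and make sure the editing plasmid is gone. After comparing growth on minimal medium with and without the two amino acids, I can bank the strain.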